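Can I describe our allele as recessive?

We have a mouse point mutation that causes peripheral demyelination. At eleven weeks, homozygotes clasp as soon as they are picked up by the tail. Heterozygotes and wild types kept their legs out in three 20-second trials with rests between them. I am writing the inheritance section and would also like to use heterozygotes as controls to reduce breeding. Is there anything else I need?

Record heterozygotes and wild-type littermates through one continuous six-minute tail suspension before making either decision. A mildly affected carrier may hold its legs out for the first couple of minutes and then bring them slowly together, whereas wild types mostly keep them out. Your trials ended before that could happen, and you cannot assume that rested repeats add up to a long one.

Get the duration approved, use a fixed support with the abdomen in view, and stop if a mouse is distressed. Your homozygotes need no retest. Ask a blinded colleague to measure the angle between the hindlimbs at 1–2 and 4–5 minutes using preset landmarks. Compare genotypes primarily on the later angle, counting each mouse once. Plot all six minutes too, as these intervals derive from a single model.

If carriers narrow, and rotarod and nerve conduction results agree, the allele is not fully recessive, and using carriers as controls would understate your effects. If they stay spread, report the age and duration, but check conduction before calling them unaffected.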